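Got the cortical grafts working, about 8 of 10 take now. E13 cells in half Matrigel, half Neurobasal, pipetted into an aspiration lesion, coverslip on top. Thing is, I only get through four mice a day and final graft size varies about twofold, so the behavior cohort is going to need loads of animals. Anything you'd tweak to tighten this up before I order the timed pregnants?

I'd try less Matrigel first: 1 part to 4 parts Neurobasal, at about 500,000 cells/µL. That's probably below the usual firm-gel threshold, but dense suspensions can still set in a small cavity, while richer mixes can give uneven graft sizes and gaps against the host. Going thinner can give smaller grafts. This may not hold in every lab, so pilot it and note your lot's protein concentration. An 80% take is good, so keep the donor age.

Also look at how many cells each mouse actually receives. Cells settle in the tube, Matrigel thickens as it warms, and liquid pipetted into a wet cavity can wash out or get displaced by the coverslip. Pool the litter, count viable cells, and use single-mouse aliquots on ice and a positive displacement pipette with chilled tips, remixing as you go. Let the gel set in the cavity for 10 to 30 minutes before coverslipping.

Next, standardize the cavity, since it affects both retention and blood supply. Outline it with a biopsy punch at fixed coordinates, aspirate with a depth-marked blunt needle, and wait for bleeding to stop completely.

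For throughput, time one day's steps and move everything you can off the rig. With a colleague preparing cells and handling induction and recovery, plus a second sterile instrument set, six mice a day may be realistic, gelling time permitting. If dissection eats the morning, intact tissue can be held overnight in Hibernate-E with B27 at 4 °C, though confirm viability and take before relying on it.

Before ordering, plot your existing graft sizes against surgery order and litter. A trend through the day suggests settling or dying cells, differences between litters suggest staging or dissection, and random scatter points to the mix, cavity or delivery. Then pilot 1:4 against your current mix at the same cell dose, about six mice each, comparing take, size spread and border gaps at two weeks.

Some spread will remain, so power the cohort on behavioral variability, allowing for failed grafts: 15 surgeries yields about 12 takes. Stagger the dams and include every experimental group on each surgery day.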